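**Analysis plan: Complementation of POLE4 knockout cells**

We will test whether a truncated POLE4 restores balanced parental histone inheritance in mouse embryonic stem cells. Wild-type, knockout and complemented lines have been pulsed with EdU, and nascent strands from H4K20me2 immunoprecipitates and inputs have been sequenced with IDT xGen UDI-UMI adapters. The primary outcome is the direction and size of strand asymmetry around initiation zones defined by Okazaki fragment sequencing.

Partition will be defined as (R − F)/(R + F), where R and F denote reverse and forward read 1 signal. This negates the conventional score because these adapters reportedly read out the strand complementary to nascent DNA. The conventional definition would preserve effect sizes but exchange leading and lagging. Code review will confirm that the reversal happens exactly once.

**Processing.** Stranded counts per million in 1 kb windows will be smoothed across 30 neighbours per side. We will subtract matched input, floor values at zero and exclude windows where both strands are under 0.3.

**Acceptance criterion.** Because the reported inversion lacks a direct adapter comparison, the knockout will establish orientation. Its known, moderate lagging bias must appear as positive scores left of initiation zones and negative scores to the right. A mirror image will require a sign change in every sample. Wild-type symmetry and replicate concordance will not count as validation, since both survive inversion.

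**Interpretation.** Reduced asymmetry could also reflect histone loss from the favoured strand, so claiming restored recycling will require spike-in-normalised ChOR-seq.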